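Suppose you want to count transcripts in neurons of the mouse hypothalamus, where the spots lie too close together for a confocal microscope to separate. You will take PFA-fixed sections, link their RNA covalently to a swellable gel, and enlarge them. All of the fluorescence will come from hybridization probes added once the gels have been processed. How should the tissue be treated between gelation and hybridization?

Digest it with proteinase K, as your RNA expansion protocol directs.

Digestion deserves a second thought when the signal is a dye already bound to protein. Proteases and heat reduce such signals in some systems, and modest expansion can be had without either. Lightly anchored, PFA-fixed mouse brain in a high-acrylamide, low-acrylate gel swells about twofold in water with no visible cracks. Results differ between labs, however, and unsoftened brain typically cracks or deforms in water in another recipe, so anyone taking that route should test a spare section first.

In this experiment, the RNA is attached directly to the gel, and the fluorophores arrive later. Nothing you count depends on keeping a protein intact, so there is no reason to give up the help that digestion gives to even swelling.

Anchor the RNA, cast the gel and digest under RNase-free conditions. Wash out the enzyme, hybridize the probes, and image in the specified buffer. Use the standard protocol, with its digestion included.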